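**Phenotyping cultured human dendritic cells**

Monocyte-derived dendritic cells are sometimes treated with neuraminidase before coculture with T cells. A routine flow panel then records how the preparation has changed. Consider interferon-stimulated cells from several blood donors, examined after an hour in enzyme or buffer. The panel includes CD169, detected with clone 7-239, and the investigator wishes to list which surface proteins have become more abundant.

Antibody fluorescence depends on both the amount of a protein and access to its epitope. CD169 engages sialic acids on the cell that carries it, and this cis masking can reduce 7-239 binding despite the clone's nanomolar affinity. Brighter staining after neuraminidase is therefore expected even at constant abundance.

Use 7D2 for the abundance comparison. It shifts little with desialylation, although both clones recognize the terminal domain and block ligand binding.

Confirm digestion with MAL-II lectin, titrate the antibodies on both preparations, and stain with each in a separate tube. For every donor, subtract background and calculate R, the enzyme-treated median divided by the buffer median. The quotient R(7-239)/R(7D2) is an uncalibrated unmasking index. When it reproducibly exceeds one and 7D2 is steady, record CD169 as more accessible. When both signals climb substantially, test abundance by surface biotinylation and immunoblotting.

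This behavior is known from an engineered mouse line and needs validation in primary cells, which may show no shift if they have little masking.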